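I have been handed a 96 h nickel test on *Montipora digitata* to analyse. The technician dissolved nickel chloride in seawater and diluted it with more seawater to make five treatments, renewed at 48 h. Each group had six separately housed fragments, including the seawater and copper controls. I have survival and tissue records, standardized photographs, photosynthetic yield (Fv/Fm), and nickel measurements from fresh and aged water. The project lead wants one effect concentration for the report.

My first question is whether the dosing exposed these corals to anything that needs its own control. That happens when a poorly soluble compound is delivered in dimethylformamide. This solvent can make the species expel its digestive filaments below the usual 100 µL/L limit while survival, tissue, colour and Fv/Fm look normal. With such a design, I would want filament scores or a repeat from saturated seawater stock.

Here, though, the salt went straight into seawater. There was no carrier, and the added chloride is trivial beside what seawater already holds. The seawater control is the right baseline, and I can proceed with the ordinary analysis.

I will start with the photographs, subtracting each fragment's initial greyscale brightness from its final brightness. I will scale those gains over the whole experiment as 100 × (value − minimum)/(maximum − minimum), remembering that this is a relative score and does not tell me how much pigment was lost.

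Next comes validity. The proposed criteria ask that negative controls all survive, start with Fv/Fm of 0.45 or higher, and bleach by no more than 30%, with at most one losing tissue. A little fading is normal. The copper control, at 38 µg/L, should bleach while keeping its survival and yield.

Then I will establish exposure by calculating recovery as 100 × measured/nominal. Within 80–120%, nominal concentrations will do, and otherwise I will use measured means. I will also flag any loss above 20% between renewals, since that would call for more frequent changes.

Finally, I will fit concentration–response curves for bleaching and mortality and report whichever is lower, the EC50 or the LC50, with its confidence interval. If mortality never reaches half, I will give the LC50 as above the highest concentration tested. Nothing about the dosing calls for an extra control or a new run.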